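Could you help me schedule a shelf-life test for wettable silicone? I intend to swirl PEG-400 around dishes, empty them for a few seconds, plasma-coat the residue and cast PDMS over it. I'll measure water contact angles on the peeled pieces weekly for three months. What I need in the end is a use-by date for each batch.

First secure a wettable starting surface. Seconds of draining can leave over 50 μm of PEG, which skins incompletely and yields silicone that is hydrophobic from day zero.

Give the tilted, downward-facing dishes 60 minutes under vacuum, extending this until the residue is at most 3.4 mg/cm² (30 μm). This works whether the benefit comes from floor support or from losing gas or water, which remains open. Apply argon plasma, roughly 200 nm of ethylene plasma polymer and argon again.

Expect strong wetting for at least a week, fading over months. Start your weekly series at peeling.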